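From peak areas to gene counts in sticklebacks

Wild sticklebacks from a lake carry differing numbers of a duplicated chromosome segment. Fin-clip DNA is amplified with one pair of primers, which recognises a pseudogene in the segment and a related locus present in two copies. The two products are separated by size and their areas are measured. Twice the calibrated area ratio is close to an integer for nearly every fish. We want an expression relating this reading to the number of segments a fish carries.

The usual approach equates twice the ratio, R, with the true count, N, which wrongly assumes that every copy must amplify. If primer-site variants silence d copies and both reference copies amplify, R = (N − d)/2, so 2R = N − d. This is still an integer and is identical on every repeat. Clustering therefore cannot distinguish N = 3, d = 0 from N = 4, d = 1. Report "3 detected, 4 not excluded" until markers at other sites in the segment, using non-overlapping primers and different references, agree.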